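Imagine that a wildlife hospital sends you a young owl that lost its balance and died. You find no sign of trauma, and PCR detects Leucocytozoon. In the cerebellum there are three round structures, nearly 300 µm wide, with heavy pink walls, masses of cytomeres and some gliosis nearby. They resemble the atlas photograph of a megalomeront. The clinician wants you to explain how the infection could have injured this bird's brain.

You will be tempted to answer that giant parasites compressed the tissue. But ask what that pink wall is made of. It could be a blood vessel stuffed with ordinary meronts, and if you call it a capsule, you will never tell the clinician that a vessel was blocked.

So order neighboring 2 µm sections for H&E, in situ hybridization and alpha-smooth muscle actin. Get deeper levels too, because one cut can miss the central body, the enormous host nucleus of a true Leucocytozoon megalomeront. In a mixed infection, probe for each genus, since Haemoproteus megalomeronts have no such body.

For actin, give the slide 20 minutes at 97 °C in pH 6 citrate, followed by 30 minutes with clone 1A4 at 1:500. Let the normal vessels in that section guide your dilution. You are looking for smooth muscle or pericytes outlining the structure.

Now work inward. Is there a lining of flat or cuboidal cells, perhaps with minute parasites in vacuoles? Are there red cells behind an unbroken wall? Does the wall branch or join an infected capillary? Finally, do the contents resemble a blurred bunch of grapes, each with its own cytomeres, with pale young meronts outside and dark mature ones in the middle?

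Never trust one answer alone. Myofibroblasts can make a capsule stain, and blood can leak into a ruptured parasite. These criteria come from very limited material, so see whether they hold from section to section.

If actin and anatomy agree, report intravascular meront clusters, measure them as clusters, and describe the occlusion, gliosis and any inflammation. You can then offer impaired blood flow as a plausible mechanism. If you find one enlarged cell with a central body, report a megalomeront. If neither is established, write "large exo-erythrocytic structure, stage undetermined," and leave the mechanism open.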